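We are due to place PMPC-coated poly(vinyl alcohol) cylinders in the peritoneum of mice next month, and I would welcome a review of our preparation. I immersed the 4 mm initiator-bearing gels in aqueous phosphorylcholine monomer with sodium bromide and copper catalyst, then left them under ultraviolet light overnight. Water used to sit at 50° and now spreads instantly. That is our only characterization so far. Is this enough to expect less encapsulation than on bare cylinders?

No. Your bath lacked free initiator, so instant spreading suggests micrometre overgrowth. Such coatings can produce capsules several times thicker than bare gel does, probably because they are rough. Make a short brush instead.

1. Add sacrificial initiator to limit chains to about ten units. Immerse fresh initiator-bearing gels in water with 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 500 mM monomer, 10 mM NaBr and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. The nominal 50 mM catalyst loading is unusually high, so pilot lower amounts.
2. Sparge with argon for at least 30 minutes, irradiate at 365 nm for 20 hours, wash thoroughly and measure residual copper.
3. Determine conversion by vinyl NMR against an internal standard. Multiply it by the monomer-to-free-initiator ratio to estimate length.
4. Verify surface phosphorus. The contact angle should stay near 50°.
5. Profile coated and bare cylinders identically. Aim for about 1.5 µm RMS and no increase over bare gel. If roughness climbs severalfold, repeat with more free initiator.

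The animal evidence is narrow, so compare capsule frequency, thickness and collagen per area with your own bare controls.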